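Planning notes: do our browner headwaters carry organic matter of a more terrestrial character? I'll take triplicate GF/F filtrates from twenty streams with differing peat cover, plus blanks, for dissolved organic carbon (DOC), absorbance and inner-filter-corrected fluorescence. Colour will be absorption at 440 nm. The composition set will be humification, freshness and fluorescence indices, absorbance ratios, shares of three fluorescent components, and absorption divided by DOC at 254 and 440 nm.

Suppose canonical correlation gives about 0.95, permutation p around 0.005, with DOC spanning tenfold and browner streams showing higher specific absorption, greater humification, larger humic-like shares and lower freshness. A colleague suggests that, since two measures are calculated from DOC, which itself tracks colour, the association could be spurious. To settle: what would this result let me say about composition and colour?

Specific absorption at 440 nm has colour as its numerator and DOC as its denominator, so the colleague's worry deserves a look. If browner streams simply held more of the same material, though, absorption and DOC would rise together and their ratio would stay flat. Shared measurement error could link them, but a few percent is negligible across a tenfold range. Humification, freshness and component shares use no DOC value, are corrected for inner filtering, and point the same way. The permutation test allows for fitting many variables to twenty streams, although 0.95 itself will be optimistic. I could say that our browner headwaters carry more aromatic, humified, less fresh organic matter, consistent with a more terrestrial character.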